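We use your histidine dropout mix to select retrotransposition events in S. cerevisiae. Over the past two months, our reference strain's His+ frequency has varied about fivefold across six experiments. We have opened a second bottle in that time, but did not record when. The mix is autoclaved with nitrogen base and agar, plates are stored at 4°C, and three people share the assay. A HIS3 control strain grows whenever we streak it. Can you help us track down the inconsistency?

The likeliest cause is variation in culture temperature, harvest timing or handling, although your information doesn't yet exclude the mix. Ty1 mobility is very sensitive to temperature, and a few degrees during growth can shift it substantially. Your HIS3 streak shows that the plates support growth, but would miss a partial loss of colony recovery.

The quickest test is to prepare plates from both bottles on the same day, with the same nitrogen base, agar and glucose. Have all three people independently dilute and plate one reference culture on both sets and on YPD, in triplicate. Also spread about 200 HIS3 control cells on each medium, where counts should be similar. Include stored plates if you have any, and use another lot if the first bottle is empty.

If everything agrees, the variation probably arises before plating. Grow cultures at a logged 20°C, fix the inoculum and harvest density, and start from fresh colonies grown at 30°C. With Ty1his3AI, harvest in mid-exponential phase and plate immediately, since His+ frequency can fall severalfold by stationary phase and can also drop during regrowth. Use the median of at least seven independent cultures, because an early event can inflate any single one, and plate enough to count roughly 30 to 200 His+ colonies.

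If the counts follow the person, standardize resuspension, dilutions, washing, cells per plate and counting day. Sorting your six existing experiments by operator, culture age and plate batch may already reveal a pattern. Look at His+ counts and viable titers separately to see which one moved.

If only the stored plates perform poorly, suspect drying or overheating of that batch. Autoclaving the mix is common practice, but keep it to about 15 minutes at 121°C, add separately sterilized glucose, and avoid holding the agar hot for hours. Bag and date the plates, and store them in the dark. If batches still vary, add the mix and nitrogen base as filter-sterilized concentrates.

If the counts follow the bottle, set the poorer one aside and send us both lot numbers, the counts and a note of any caking or discoloration so we can investigate.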